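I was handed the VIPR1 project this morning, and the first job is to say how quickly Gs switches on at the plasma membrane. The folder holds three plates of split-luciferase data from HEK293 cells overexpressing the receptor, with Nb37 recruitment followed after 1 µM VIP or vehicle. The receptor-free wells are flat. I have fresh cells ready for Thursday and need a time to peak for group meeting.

I can't take that time from these traces. VIPR1 also activates Gq/11, which adds a fast, brief Nb37 signal that receptor-free wells cannot expose.

On Thursday I'll give half the cells the Gq/11 inhibitor YM-254890 at 1 µM for 30 minutes at 37°C, and leave it in throughout the read. The rest get matched DMSO. I'll divide each well by its mean baseline, then subtract vehicle from VIP within each half. The response that survives the inhibitor is my Gs component, so that is the curve I'll time.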